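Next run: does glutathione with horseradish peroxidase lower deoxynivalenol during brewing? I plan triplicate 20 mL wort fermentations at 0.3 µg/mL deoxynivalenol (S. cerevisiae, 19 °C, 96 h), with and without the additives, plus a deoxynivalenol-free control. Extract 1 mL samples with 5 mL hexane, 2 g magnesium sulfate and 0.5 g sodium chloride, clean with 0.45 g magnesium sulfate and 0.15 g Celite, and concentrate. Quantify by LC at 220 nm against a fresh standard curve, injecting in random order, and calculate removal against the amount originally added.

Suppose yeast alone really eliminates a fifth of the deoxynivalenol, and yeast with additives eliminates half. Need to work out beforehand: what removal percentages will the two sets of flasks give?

The true residual concentrations would be 0.24 and 0.15 µg/mL, but I will only measure what enters the extract. Deoxynivalenol is a polar molecule with three hydroxyl groups and is practically insoluble in hexane, which is normally used to defat samples while leaving it behind. Salting out will not overcome that, so nearly all of it will be discarded with the salts.

Neither a fresh standard curve nor random injection corrects for this, and calculating against the amount added counts every extraction loss as removal. Even a generous 5% recovery would give apparent removals of 96% and 97.5%, and the peaks would probably be too small to quantify at 220 nm.

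I should extract with acetonitrile instead, check recovery in spiked fermented wort, and compare against time-zero samples processed identically.

As written, both sets of flasks will show close to 100% removal, probably with no detectable deoxynivalenol, and the real difference between 20% and 50% will be hidden.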